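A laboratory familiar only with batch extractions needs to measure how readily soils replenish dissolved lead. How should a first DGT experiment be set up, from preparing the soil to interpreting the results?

Start with ready-made Chelex DGT soil samplers, deployed for 24 hours, and compare them with pore water from the same soil. Use a few contrasting soils in triplicate, plus three unexposed blanks. Avoid substituting TK100, a resin used for lead and strontium together, because it releases protons that may free sorbed lead and exaggerate replenishment.

- Sieve to 2 mm and allow about 80 g per replicate. Hold at 50 to 60% of water holding capacity for at least two days, then wet to a glistening paste for 24 hours. Longer waterlogging risks reducing conditions.

- Smear paste on the window, press the sampler gently into the soil and cover. Keep the temperature constant and record it with the exact time.

- Rinse the retrieved sampler thoroughly before opening, since stray soil contaminates the resin gel. Elute that gel overnight in 1 mL of 1 M nitric acid, then dilute for ICP-MS.

- Centrifuge the remaining paste, filter at 0.45 µm and acidify for dissolved lead.

Calculate the accumulated mass, correcting for blanks, gel volume and elution recovery (typically 0.8). Multiply by the gel plus filter thickness, then divide by window area, time and the supplier's temperature-corrected diffusion coefficient to get the DGT concentration.

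Dividing this by the pore water concentration gives R. Values above about 0.8 indicate rapid replenishment, while those near 0.1 suggest diffusion alone. Values clearly above 1 point to measurement error or lead mobilised during deployment. Colloids and organic complexes also lower R, so measure dissolved organic carbon, and compare soils at similar wetness.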